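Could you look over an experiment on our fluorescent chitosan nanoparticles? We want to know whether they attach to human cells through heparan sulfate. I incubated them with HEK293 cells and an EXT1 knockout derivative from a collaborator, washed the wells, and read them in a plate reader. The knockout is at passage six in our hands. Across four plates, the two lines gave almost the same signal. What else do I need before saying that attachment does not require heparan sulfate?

You need to establish that the cells in your knockout wells lack heparan sulfate (HS). Even a young mutant culture can harbour HS producers, which may take over within weeks. A plate reader averages them in, and all four plates share the same stock. If a fraction f binds like the parent, the observed difference in mean signal is (1 − f) times the true difference. At f = 0.8, you would see only a fifth of it.

1. Stain both lines with the anti-HS antibody 10E4 at the passage used for binding. Rest trypsinised cells in medium for about an hour first, and include a viability dye and a secondary-only control. Inspect the flow cytometry histograms and estimate f from the positive share of live knockout cells. This step matters most.

2. If the culture is mixed, seed 0.5–1 cell per well, confirm single colonies under the microscope, and stain about twenty clones. Keep a negative clone and a positive sibling.

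3. Freeze both promptly, and restain them alongside later experiments to verify their stability.

4. Measure particle binding on ice by flow cytometry. Subtract each clone's unstained median, then subtract the negative clone's corrected value from the positive clone's. This estimates the HS-dependent component.

5. Add heparin or HS together with the particles, starting at 0.03–3 µg per 100,000 cells, and compare with unsulfated hyaluronan. Check that these polymers do not aggregate your particles. Selective inhibition supports recognition of sulfated chains, although a lack of inhibition cannot exclude weak binding.

Cationic particles may still stick to negative cells. Describe that binding as HS-independent, since other anionic surface molecules remain.

If the knockout proves uniformly negative, the parent is positive, and you have excluded background such as particles stuck to plastic, equal binding supports your claim under these conditions. Until then, it is inconclusive.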